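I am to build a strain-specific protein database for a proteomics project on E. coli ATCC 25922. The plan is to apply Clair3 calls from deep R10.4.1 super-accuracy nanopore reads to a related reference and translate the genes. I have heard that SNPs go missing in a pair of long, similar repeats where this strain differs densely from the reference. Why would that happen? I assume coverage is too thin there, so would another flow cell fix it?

My coverage explanation doesn't hold. Clair3 and most other callers miss these SNPs even with deep, accurate reads. The affected sites show mixed bases, while some variants beside them are called correctly. I should expect the current plan to leave dozens of reference bases where the strain has something else. Any that change an amino acid would put incorrect peptides in my database.

The likely reason is that repetition and dense variation together send reads to the wrong copy and dilute the true allele, although the pipeline's treatment of secondary alignments or haploid calls could also be responsible. I can act without deciding between these, because Medaka recovers the variants in this pair.

First, I'll call the existing reads with Medaka, choosing the model that matches our basecaller, and use those calls for the two copies. The standard Clair3 calls can stay for single-copy genes, even those crowded with variants.

Second, I need the repeat boundaries. I'll align the reference against itself with `nucmer --maxmatch --nosimplify`, run `show-coords -rTH -I 60`, and remove each region's match to itself. Overlaying the annotation will show which other proteins depend on repeated sequence.

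Third, I'll tabulate bases across those copies and look for more mixture than in nearby single-copy DNA. Then I'll recount with only primary alignments reaching well into unique flanks. That recount is the evidence I most need, since it ties each read to its own copy. I will keep a copy's reference sequence unchanged only when ample anchored reads cover all of it and agree as cleanly as the single-copy reads.

Fourth, wherever another repeat has anchored reads that disagree, stay mixed or run short, I'll try Medaka there too, with an assembly through the copy and both flanks as my fallback.

I won't order another flow cell. I'll translate the settled sequences and flag proteins from any remaining copy as unresolved.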